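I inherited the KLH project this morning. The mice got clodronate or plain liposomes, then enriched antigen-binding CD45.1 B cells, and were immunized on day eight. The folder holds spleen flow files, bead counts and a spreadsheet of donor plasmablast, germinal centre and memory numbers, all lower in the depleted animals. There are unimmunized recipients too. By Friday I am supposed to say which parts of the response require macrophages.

I'll divide every donor subset by its own spleen's total B cells before believing that spreadsheet. Clodronate may have emptied out much of the B cell compartment despite the wait, which would make everything look badly primed. That overall loss gets its own graph, and anything that merely follows it earns no macrophage claim. Since labs don't all see this, I need to confirm that our pool actually shrank. I'll also check the unimmunized animals: equal donor frequencies would back my ratios, whereas equal donor numbers would send me back to counts.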